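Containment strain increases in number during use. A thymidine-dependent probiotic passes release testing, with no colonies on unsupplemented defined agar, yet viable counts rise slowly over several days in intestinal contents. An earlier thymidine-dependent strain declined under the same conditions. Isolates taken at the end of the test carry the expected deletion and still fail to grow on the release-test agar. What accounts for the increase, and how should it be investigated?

The strain is most likely scavenging thymidine or a related compound from the intestinal contents. Shed cells, food and dead bacteria supply DNA, nucleotides and thymine, none of which is on the release agar. The retained deletion and requirement argue against reversion, so the release test confirms auxotrophy without establishing containment in use.

The earlier strain probably had poorer access to that supply. Strains can differ in nuclease and phosphatase activity, uptake and the concentration they need. In E. coli, for example, deoB or deoC mutations let thyA mutants grow on much less thymine. Such a difference could have been present from the start or selected during the test.

First, compare the earlier strain, the current stock and the final isolates in filter-sterilised intestinal contents, with thymidine-supplemented contents as a positive control. Follow viable counts on supplemented agar for several days. Growth in the filtrate indicates a soluble source, while growth only in whole contents suggests particulate material or continuing supply from the microbiota. Check by microscopy and strain-specific qPCR that the rise reflects multiplication, since separating chains or clumps also raises counts.

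Next, titrate thymidine, thymine, dTMP and DNA separately in defined liquid medium, using washed cells. A lower threshold or wider substrate range in the current strain would explain the difference, and better growth of the final isolates than the stock would indicate adaptation. Measure thymine and thymidine in the contents by LC-MS to see whether they could support the observed yield, and compare the genomes, concentrating on salvage genes. Deleting and complementing the candidate gene would confirm the route.

Treat containment as unproven meanwhile. The remedy is to remove the responsible salvage route, return to the earlier background, or add an independent safeguard, ideally dependence on a compound absent from the gut. Add a survival test in intestinal contents from several donors to strain qualification, with a specified decline and the earlier strain as comparator.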